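Acid precipitation does not always end a labelling reaction, and an analyte whose reactive group is masked can keep gaining signal for hours afterwards. This happens with HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, when human plasma thiols are labelled with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT) for HPLC-UV. Aminothiols such as cysteine are labelled in a five-minute step before the acid is added. The HPPTCA peak instead grows in the acidified mixture for about five hours at room temperature, then stays stable for at least 48 hours.

The usual habit of injecting promptly to protect an unstable analyte therefore misses much of the HPPTCA signal. Samples injected early read low against fully reacted calibrators, and calibrators injected early inflate later results. The cysteine peak barely changes while the HPPTCA peak rises, so a steady cysteine signal does not show that labelling has finished.

HPPTCA's sulfur sits in a ring and is not a free thiol. The likely explanation is that acid opens the ring and leftover CMQT traps the sulfur, although the reaction might simply be slow with or without acid. Either way, give it time with the label still present.

A workable preparation, at room temperature, is to mix 50 µL plasma with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. After 15 minutes, add 10 µL of 0.1 M CMQT, wait five minutes, and add 10 µL of 3 M perchloric acid. Hold this mixture for five hours at room temperature, then centrifuge. Analyse the supernatant on a C18 column, using 0.1 M trichloroacetic acid at pH 1.7 with an acetonitrile gradient and detection at 355 nm. Finished samples can queue in an uncooled autosampler.

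The peak also appears to develop in separated supernatant, but its rate there isn't established. Nor is the timing established for chilled, warmed or neutralized samples, other thiazolidines or other labels. If you want to change the handling, split one HPPTCA-spiked plasma sample and compare your version with the preparation above. An HPPTCA peak that is smaller by more than normal assay variation means that the change loses signal.

If you need only total aminothiols such as cysteine, you can inject straight after removing the protein. To measure HPPTCA with CMQT, hold both samples and calibrators for about five hours at room temperature after adding the label and acid, then centrifuge and inject.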